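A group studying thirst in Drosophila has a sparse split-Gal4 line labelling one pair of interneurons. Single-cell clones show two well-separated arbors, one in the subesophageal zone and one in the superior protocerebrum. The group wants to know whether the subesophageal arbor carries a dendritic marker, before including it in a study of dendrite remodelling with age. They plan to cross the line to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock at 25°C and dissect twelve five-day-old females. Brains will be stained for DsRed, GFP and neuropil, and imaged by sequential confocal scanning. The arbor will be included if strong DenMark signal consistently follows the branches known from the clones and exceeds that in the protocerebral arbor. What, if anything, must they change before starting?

The cross must first deliver both split-Gal4 halves and the reporter chromosome to the same female. With homozygous parents that is automatic, and otherwise it takes routine selection against balancers. The reporters being on the third chromosome is no obstacle, even if a hemidriver is there too, because the progeny simply carry them on opposite homologues.

DenMark is then made in the cell body and sorted mainly to somatodendritic membrane. Some will stay in the soma, which the known anatomy distinguishes from the arbor. With heavy expression, some could spill into axons. However, the criterion requires strong signal exceeding that in the cell's other arbor, so faint spillover would not pass. Synaptotagmin-eGFP provides a view of the opposite compartment, and finding some in the subesophageal arbor would not negate the result, since fly dendrites can also bear output sites.

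Once in the membrane, DenMark, which derives from an adhesion molecule, could disturb branching. The requirement that signal follow the branches known from clones already guards against gross distortion. Accumulation over weeks might matter in the later ageing study, but it does not undermine this decision in five-day-old flies raised at 25°C.

At staining, the DsRed antibody recognises the mCherry in DenMark, while the GFP antibody recognises the distinct presynaptic tag. Sequential scanning limits bleed-through. The signal must then be assigned to the right structure, and with one labelled pair and well-separated arbors there is little chance of borrowing it from other cells. Overlap between the left and right partners would still involve the same cell type. Depth can dim one region, but is unlikely to create a strong, consistent contrast across twelve brains without also showing in the neuropil channel.

They need not change anything, and should run the cross and apply their criterion as written. The one precaution is to image both arbors in each brain at identical, unsaturated settings, since the decision rests on comparing them. I am confident this design can show whether the subesophageal arbor carries the dendritic marker, although which way the result falls remains to be seen.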